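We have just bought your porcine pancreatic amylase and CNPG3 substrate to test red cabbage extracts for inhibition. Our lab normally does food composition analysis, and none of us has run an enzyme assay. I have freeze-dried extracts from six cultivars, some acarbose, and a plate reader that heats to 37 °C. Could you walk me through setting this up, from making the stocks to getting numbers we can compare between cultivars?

Find a suitable enzyme dilution first, then compare dose curves.

1. Prepare 50 mM MOPS, pH 6.9, with 50 mM NaCl and 1 mM calcium chloride.
2. In buffer, make 4 mM CNPG3, 1 mM acarbose and fresh 10 mg/mL extracts. Centrifuge the extracts and recheck their pH.
3. Test enzyme dilutions, kept on ice, for a steady rise near 0.05 absorbance/minute under the conditions below.
4. Incubate 25 µL enzyme with 50 µL extract, acarbose or buffer for ten minutes at 37 °C. Use eight threefold dilutions in triplicate.
5. Add 25 µL CNPG3 and read at 405 nm every 30 seconds for ten minutes.
6. Subtract matching enzyme-free slopes to correct for pigment drift.

Percent inhibition is 100 × (1 − sample slope/uninhibited slope). Compare the concentrations giving 50% inhibition across three separate days.

Some anthocyanin extracts can inflate 405 nm slopes despite blanks, hiding inhibition, though red cabbage may not. If a cultivar shows zero or negative inhibition, have it checked by calorimetry, which ignores colour, before ranking it last.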